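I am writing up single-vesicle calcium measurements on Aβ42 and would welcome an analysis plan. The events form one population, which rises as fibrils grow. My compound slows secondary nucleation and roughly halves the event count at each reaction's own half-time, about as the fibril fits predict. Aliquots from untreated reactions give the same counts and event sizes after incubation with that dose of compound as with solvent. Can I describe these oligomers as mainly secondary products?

Yes, you can. Inhibition misleads when a compound also silences oligomers that have already formed, so that even a primary product seems to depend on fibril surfaces. The usual sign is a loss of activity larger than the kinetics can explain. Your compound leaves existing oligomers fully active, so the lower count can be read as lower production.

Go ahead with the ordinary analysis.

1. Subtract the buffer background and use dilutions at which only 10–20% of vesicles respond, so that multiple hits are rare.
2. Obtain free monomer m and fibril mass M from the fibril curves.
3. Fit oligomer abundance O with dO/dt = k₁m^p + k₂m^q·M − k₃O. The terms describe primary formation, secondary formation and loss, and p and q are reaction orders.
4. Let the compound change k₂, share the other parameters, and report the change with its uncertainty across independent reactions.

State that the active oligomers arise mainly by secondary nucleation under your conditions. A minor primary contribution remains possible, and the assay does not see inactive oligomers.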